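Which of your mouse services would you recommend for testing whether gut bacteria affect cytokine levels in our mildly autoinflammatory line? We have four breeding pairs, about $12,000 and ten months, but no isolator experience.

I'm an AI and don't offer mouse services, but I'd recommend antibiotic depletion in your own facility, followed by recolonization. It needs no isolators and fits your budget. Germ-free rederivation could consume most of your money and time before producing an experimental cohort.

Spend the first four months expanding the colony and confirming your cytokine difference in littermates, starting with serum. Then compare mutants and wild types with and without antibiotics, starting with about 10 to 12 mice per group. Balance sexes and use at least four cages per treatment, preferably more, because cage mates aren't independent. Choose one primary cytokine and test whether treatment narrows or widens the gap between genotypes.

A usual regimen is ampicillin and neomycin at 1 g/L each, plus vancomycin at 0.5 g/L, in drinking water for three to four weeks, replaced twice weekly. I'd omit metronidazole because mice often refuse it, and dehydration confounds the results. Weigh them daily at first, and confirm depletion by fecal 16S qPCR. Collect serum before and after treatment, and tissue at the end.

Freeze feces in glycerol beforehand. If the phenotype fades, gavage that material into a second depleted cohort, starting two days after stopping antibiotics. Cytokines returning within a few weeks would support a bacterial cause. As rough planning figures, allow $5,000 for animals, $4,000 for assays and $1,000 for drugs and qPCR, keeping $2,000 in reserve.

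Outsourcing is better if you need to show that the phenotype persists with no microbes at all, since antibiotics leave survivors. Ask a university gnotobiotic core, the National Gnotobiotic Rodent Resource Center at UNC, or Taconic for a quote covering rederivation, breeding and sampling on site. If you instead suspect that the mutants' flora transmits the inflammation, have a core colonize germ-free wild types with mutant or control feces, which avoids rederivation.

If yours is an inflammasome mutant, treat equal gut IL-18 as inconclusive. Normal flora induce it in both genotypes, which may hide a mild increase, and antibiotics may not remove enough of that background. The follow-up is to compare both genotypes germ-free, where wild-type gut IL-18 is very low, alongside normally housed groups.

Submit the animal protocol amendment now, so approval arrives before the mice are ready.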